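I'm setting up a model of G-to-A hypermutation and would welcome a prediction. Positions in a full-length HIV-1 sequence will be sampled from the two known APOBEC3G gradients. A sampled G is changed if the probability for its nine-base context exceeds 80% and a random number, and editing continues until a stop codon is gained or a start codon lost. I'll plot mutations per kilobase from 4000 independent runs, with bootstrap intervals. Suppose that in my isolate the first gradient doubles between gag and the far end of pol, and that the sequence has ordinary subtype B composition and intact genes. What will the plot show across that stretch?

The stopping rule is the first thing I would question. Tryptophan codons are good APOBEC3G targets, so runs will end after only a few edits, and one might expect regions rich in potential stops to be misrepresented. However, a stop ends editing everywhere at once. As long as positions are drawn independently, rather than by walking along the genome, and you count the final edit, each site's expected count is essentially its chance of editing per draw multiplied by the mean number of draws. That multiplier is shared by all sites, so stopping sets the height of the curve without flattening it. Exhausting the available Gs could compress the gradient, but runs this short will rarely revisit an edited site.

The other issue is the context filter, since mutations per kilobase reflect the gradient multiplied by the local density of acceptable targets. To erase the rise, those targets would have to be about half as dense in late pol as in gag. Ordinary subtype B gag and pol have broadly similar composition, with favourable GG contexts throughout, so that is unlikely. The 80% cutoff will make the targets patchy, though. As a rough illustration, ten to twenty eligible sites per kilobase would give differences of 20–30% between windows. These are fixed features of your isolate, which more runs will sharpen and the bootstrap intervals will not absorb.

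I expect the plot to rise roughly twofold from gag to late pol, with reproducible local bumps and narrow intervals. The absolute level will be low, roughly of the order of one mutation per kilobase per run. The peak should lie near the central polypurine tract in integrase, with a drop in any window extending into the start of the second gradient. Dividing each window's count by its summed eligible context probabilities should recover the input gradient more smoothly.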